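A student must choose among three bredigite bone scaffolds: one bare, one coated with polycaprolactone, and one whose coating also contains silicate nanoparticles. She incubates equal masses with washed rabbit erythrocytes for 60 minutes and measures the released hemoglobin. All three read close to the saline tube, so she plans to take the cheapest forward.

**1. How can different scaffolds produce such similar readings?**

An hour captures only the start of their reaction with the liquid. They go on dissolving and exchanging ions, and by the next day one may have lysed a large fraction of the cells while another has spared nearly all.

**2. What should she measure before choosing?**

She needs separate triplicates at 37 °C for 1 and 24 hours, with identical mass, volume and buffer. Cells age and scaffolds shed particles, so each duration requires its own saline control, water-lysed control and cell-free scaffold blanks. After two spins, she takes supernatant absorbance at 541 nm minus that at 700 nm and subtracts the blank. Percent hemolysis is 100 × (sample − saline)/(water − saline).

**3. What may she conclude?**

For now, she can say only that no hemolysis was detected at one hour. Afterward, she should report both readings and rank by the later one. Evidence for late divergence is narrow, and closed tubes probably overstate damage, so a high value calls for follow-up without proving harm in animals.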